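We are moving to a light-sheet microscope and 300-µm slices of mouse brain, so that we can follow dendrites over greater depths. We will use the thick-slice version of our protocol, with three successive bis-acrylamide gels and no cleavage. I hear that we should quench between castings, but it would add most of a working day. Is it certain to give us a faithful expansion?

No, it is not a guarantee, since the evidence is hands-on and unquantified. Quenching does improve fidelity in mouse brain, however, and the workflow that includes it handles 300-µm slices with slight adaptations. Plain washing leaves reactive vinyl groups anchored in each gel.

Start from 0.2% APS plus 0.2% TEMED in monomer-free ultrapure water, shaking gently at 37 °C for 2.5 hours. Give two water washes, the first for 30 minutes at 37 °C and the second at room temperature. Spend the extra time, and treat every slice before both its second and third castings.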